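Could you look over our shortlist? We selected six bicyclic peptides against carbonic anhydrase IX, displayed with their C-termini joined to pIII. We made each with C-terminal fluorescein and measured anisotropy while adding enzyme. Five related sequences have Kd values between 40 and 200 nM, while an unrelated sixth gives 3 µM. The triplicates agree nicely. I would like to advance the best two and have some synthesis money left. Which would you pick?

An anisotropy titration reports the affinity of peptide, linker and dye together. Having carried pIII does not guarantee that a terminus accepts fluorescein, and the penalty can reach a hundredfold or more. Its frequency is unknown, but I would keep your sixth peptide in contention.

First, spend the money on all six without dye. Add N-terminally labelled versions with short spacers if funds allow.

Next, titrate enzyme into about 1 nM of each conjugate. Fit anisotropy to the bound fraction f = [S − √(S² − 4RL)]/(2L), with R as total enzyme, L as total conjugate and S = R + L + Kd.

Then compete the unlabelled peptides against a tracer that is 50–80% bound. Use that tracer's own Kd in a full competitive equilibrium fit, since the simple IC50 correction ignores depletion. Turn to surface plasmon resonance if values bunch near the enzyme concentration, or if the sixth fails to compete, as it may bind elsewhere.

Advance the two with the best unlabelled affinities, whatever their present rank.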